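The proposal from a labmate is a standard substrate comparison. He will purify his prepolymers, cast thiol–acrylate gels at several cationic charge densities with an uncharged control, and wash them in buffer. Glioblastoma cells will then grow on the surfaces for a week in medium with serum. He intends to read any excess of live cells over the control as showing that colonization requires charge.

The uncharged control cannot support that reading as it stands. Even with purified prepolymers, it is colonized poorly when only washed. Dialyzing it and disinfecting it with ethanol brings about ten times more live cells by a week, comparable to a highly charged gel, whose live count doesn't improve. Why this happens is unsettled.

He should cast under sterile conditions and split every formulation, control included. One portion keeps his preparation, while the other first receives several days of water dialysis and 1 hour in 70% ethanol. After three PBS washes and an hour in medium at 37°C, both are seeded at once, along with plastic. Live counts, dead counts and cell shape on days 3 and 7 will show whether his system follows the one line and gel family in which this is established.

If the control catches up, he should withdraw the requirement for charge and treat all his gels. Otherwise he can report a gap that outlasts treatment. I recommend going ahead only with the treated portion added.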